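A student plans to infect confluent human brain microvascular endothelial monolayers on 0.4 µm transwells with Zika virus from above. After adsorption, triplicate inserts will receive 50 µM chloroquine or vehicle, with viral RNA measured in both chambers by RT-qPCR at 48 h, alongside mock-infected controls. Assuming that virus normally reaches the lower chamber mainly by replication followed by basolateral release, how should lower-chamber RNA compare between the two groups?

I first want to check whether chloroquine's usual action carries over from lines such as Vero cells to brain endothelium. It relies on the drug accumulating in acidic compartments and the virus needing that acidity. Both should hold here: these cells have active endosomes, and Zika needs low pH for fusion and for maturation in the secretory pathway. Adding drug after adsorption will let some virus enter first, but later rounds of infection and the production of mature progeny remain vulnerable. That timing should make inhibition partial.

The transwell method also relies on the cells remaining a barrier, since 0.4 µm pores do not hold back a roughly 50 nm virion. Could 50 µM chloroquine for two days damage them? It is a substantial dose, and I would expect vacuolation and perhaps some loss of viability. Cell loss could exaggerate the antiviral effect, while gaps could let apical virus through and mask it. To reverse the result, though, leakage would have to replace the dominant route of delivery, drawing on an upper pool that the drug is also reducing. That would take considerable damage, which I think is less likely in a confluent monolayer than continued barrier function. Resistance or tracer passage, plus viability in drug-treated mock inserts, would check this.

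RT-qPCR will also count leftover inoculum. This sets a background that can shrink the apparent difference, but after washing it should be small beside 48 hours of replication in the vehicle group.

I therefore expect less viral RNA in the lower chamber with chloroquine than with vehicle, alongside a fall in the upper chamber and no signal in the mocks. It probably won't reach zero. With viability and barrier function preserved, that decrease fits reduced replication and consequently reduced basolateral release.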